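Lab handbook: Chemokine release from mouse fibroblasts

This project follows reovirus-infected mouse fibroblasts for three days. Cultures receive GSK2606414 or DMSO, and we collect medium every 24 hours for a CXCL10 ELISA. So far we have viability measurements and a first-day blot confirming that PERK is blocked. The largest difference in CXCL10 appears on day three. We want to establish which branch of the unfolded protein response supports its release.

The phenotype appears two days after the only inhibitor check, and that check covers only one sensor. In Zika-infected A549 cells, this drug spares IRE1α phosphorylation at 24 hours but partially lowers it at 48 and 72. That evidence is narrow, so establish the direction and timing in our fibroblasts.

1. Lyse mock and infected cultures, with and without drug, at every ELISA collection, because early selectivity may not last. Include tunicamycin with and without drug to show that the assays respond.

2. Blot PERK, phospho-IRE1α, total IRE1α and a loading control in every sample. This step matters most, since a PERK-only panel cannot reveal a second affected arm. Check ATF6 cleavage before calling that arm spared.

3. Score PERK inhibition by loss of its slower band. Measure phosphorylated and total eIF2α too, but allow for residual signal from other kinases.

4. Divide each phosphorylated signal by its total to obtain R. Percent inhibition is 100 × (1 − R with drug / R with DMSO). For each day, run a paired test on log ratios from at least three independent experiments. Plot totals separately, because loss of IRE1α inflates R.

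5. Use ATF4, CHOP and spliced XBP1 only on days when infected DMSO cultures show them. They can fade while the sensors stay phosphorylated, so their absence does not prove inhibition.

6. If phospho-IRE1α changes, titrate on an affected day and read both sensors. There may be no dose that separates the effects. If so, record that both were affected and repeat the ELISA with PERK depletion or an unrelated inhibitor.

7. Draw a separate conclusion for each day. Attribution is strongest when PERK is blocked and IRE1α is unchanged. A day without a CXCL10 difference does not exclude PERK, since cooperating arms can conceal its role.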